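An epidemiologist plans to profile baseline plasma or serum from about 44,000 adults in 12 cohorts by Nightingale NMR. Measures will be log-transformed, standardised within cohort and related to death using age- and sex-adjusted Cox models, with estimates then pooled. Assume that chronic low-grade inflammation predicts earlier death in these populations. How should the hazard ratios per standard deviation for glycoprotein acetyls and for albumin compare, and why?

I start with what each measure does during inflammation. The glycoprotein acetyl signal comes from N-acetyl groups on the glycans of acute-phase proteins such as alpha-1-acid glycoprotein, haptoglobin and alpha-1-antitrypsin, so it rises. Albumin is a negative acute-phase protein and falls as synthesis declines and escape from the circulation increases.

Could platform error produce associations that would not reproduce? Both signals are abundant and readily measured by NMR. Random error would mostly pull the hazard ratios towards one, while cohort-wide calibration or serum-versus-plasma differences are largely removed by logging and standardising within cohort. To reverse a direction, error would have to track future death strongly and consistently across 12 cohorts, which I find implausible for baseline samples.

I also consider that albumin reflects nutrition, liver and kidney function, and hydration, while glycoprotein acetyls track smoking and adiposity. Adjusting only for age and sex leaves these influences in. Most reinforce the expected directions, however, and dehydration raising albumin is unlikely to outweigh them. They limit causal interpretation more than prediction.

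I therefore expect the hazard ratios to fall on opposite sides of one: above one for glycoprotein acetyls and below one for albumin, because higher glycoprotein acetyls and lower albumin both mark inflammation. As rough estimates, I would expect 1.2–1.4 and 0.7–0.9 per standard deviation, respectively. The assumption does not establish which association is stronger, and I would compare their sizes using the absolute log hazard ratios.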